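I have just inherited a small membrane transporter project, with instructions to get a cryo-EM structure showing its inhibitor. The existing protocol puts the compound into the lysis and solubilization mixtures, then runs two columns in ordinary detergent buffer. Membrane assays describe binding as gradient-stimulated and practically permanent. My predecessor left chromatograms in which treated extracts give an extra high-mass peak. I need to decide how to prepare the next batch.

Binding behavior measured in energized membranes may not carry over to lysate or detergent. My protein could therefore come off those columns empty, whether because the compound never bound or because it escaped. Yet a gradient may only speed binding, so I can still try loading the purified material.

That is the change that matters most. I'll start with 100 µM inhibitor for two hours on ice, checking that it exceeds the protein on a molar basis. This is a starting concentration, with no established minimum behind it. A tight, hydrophobic compound loaded this way can survive one drug-free sizing run and concentration, which would spare my stock. If I later try a weak substrate, I'll add 1–10 mM for an hour on ice just before freezing and leave it in.

Is the early dose worth keeping? I'll extract with and without it and overlay the traces. Even a reproducible heavy peak won't tell me that the site is filled or that the transporter has oligomerized, since it may have latched onto a host complex. I'll look for color and unexpected bands, then have the mass spectrometry searched against the whole host proteome.

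A uniform partner could be useful, because extra mass helps align small particles. If early drug recruits one, I'll dose at extraction to get the particle and again at the end to fill it. I'd then test the association by colocalization and co-immunoprecipitation, and look for distortion against partner-free structures.

All this rests on one truncated transporter in one host, loaded while attached to a partner, and other groups' experience is uneven. I need my own check, so I'll freeze grids with and without the final dose and compare pockets and conformations. The early-only model will start empty and in the resting state. Neither model gets a ligand unless the density shows one.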